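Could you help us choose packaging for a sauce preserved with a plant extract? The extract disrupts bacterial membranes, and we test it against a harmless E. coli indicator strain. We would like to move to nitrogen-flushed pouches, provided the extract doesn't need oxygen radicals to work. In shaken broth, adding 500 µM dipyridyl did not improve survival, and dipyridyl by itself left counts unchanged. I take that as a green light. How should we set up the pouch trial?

An iron chelator that does no harm by itself can still increase radical signal, DNA breakage and death when paired with a membrane-disrupting agent. Your counts therefore don't show that radicals were ever suppressed, and they cannot yet support the packaging choice. Nobody knows how common this reversal is, and some plant compounds give ordinary protection, so test your extract before ordering pouches.

First, repeat the broth experiment with vehicle and extract, each at 0, 250 and 500 µM dipyridyl, using three or more independent cultures. Take viable counts from all six conditions, and measure hydroxyphenyl fluorescein (HPF) fluorescence by flow cytometry against no-dye controls. The tubes containing both extract and chelator matter most.

Second, express killing at each chelator level as log10(count without extract / count with extract), and set it beside the fluorescence. A fall in both suggests a radical contribution. Baseline fluorescence with continued killing suggests that radicals are dispensable. Sustained or higher fluorescence leaves the question open, and heavier killing points to an interaction with dipyridyl. HPF is imperfectly specific, so don't rely on it alone.

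Third, whatever the chelator does, leave it out and compare counts and HPF in air and under anaerobic conditions. Grow the anaerobic inoculum without oxygen, purge the broth, and verify that an obligate aerobe cannot grow in your setup. This comparison bears most directly on your pouches.

Finally, let that result shape the trial. If killing is undiminished, the extract does not require reactive oxygen in broth, even if it contributes in air. You can then compare nitrogen-flushed and air-filled pouches at your present dose. If killing weakens, revisit the dose or the packaging first. In either case, confirm performance in the sauce itself and complete your normal safety validation for low-oxygen foods.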